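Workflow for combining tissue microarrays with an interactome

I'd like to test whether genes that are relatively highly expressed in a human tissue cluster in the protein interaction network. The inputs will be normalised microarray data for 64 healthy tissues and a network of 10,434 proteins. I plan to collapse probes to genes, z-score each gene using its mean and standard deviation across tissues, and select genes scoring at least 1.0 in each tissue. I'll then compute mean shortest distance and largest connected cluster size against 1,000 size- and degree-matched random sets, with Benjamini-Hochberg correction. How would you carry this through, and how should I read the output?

Z-scoring compares each gene with itself across tissues, so a score of at least 1.0 selects genes that are relatively elevated in a tissue. Uniformly abundant housekeeping genes get no special preference, which suits your question. Degree matching then accounts for the tendency of highly connected proteins to lie close together in any gene set.

Start with log-scale expression, discard ambiguous probes and those never detected above background, and collapse the rest by one fixed rule. Average replicates within tissues before calculating z-scores. Keep the network's largest connected component, and draw both observed and random sets only from its measured genes, while allowing paths through all its proteins.

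For each tissue, calculate the largest connected cluster among the selected genes and their mean shortest distance. Decide beforehand whether distance means all pairs or each gene's nearest selected neighbour. Generate the 1,000 random sets within degree bins, merging sparse bins among the hubs.

The empirical p-value is (b + 1)/1,001, where b counts random sets with a cluster at least as large, or a distance at least as short. Apply Benjamini-Hochberg correction across the 64 tissues for each measure. The smallest possible p-value is about 0.001, which is adequate if several tissues show a signal. Run more permutations for borderline results.

A significantly larger cluster and shorter distance mean that the tissue's elevated genes are more interconnected than their number and degrees predict. A larger cluster alone suggests a connected core with other genes scattered, while shorter distance alone suggests proximity without one unusually large component. If neither is significant, you have no evidence of clustering in this network.

Report set size, observed value, random mean, standardised effect and adjusted p-value for each tissue. Sets of hundreds of genes can form sizeable clusters by chance, so judge each by its excess over the random expectation.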